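If a virus sticks to a cell on ice, will it stay attached in the warm? One cytomegalovirus inhibitor leaves cold binding untouched, yet reduces the particles retained at body temperature. Possibly the cold assay sees only loose tethering. Passing an easy first test can conceal failure at a harder one.

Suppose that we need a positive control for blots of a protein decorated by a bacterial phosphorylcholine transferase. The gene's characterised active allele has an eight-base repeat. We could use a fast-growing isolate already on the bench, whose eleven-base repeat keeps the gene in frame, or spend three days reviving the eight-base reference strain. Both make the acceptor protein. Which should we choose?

The first choice rests on a prerequisite, and prerequisites can be met while later demands go unmet. An open reading frame corresponds to binding on ice, and transfer of phosphorylcholine to attachment in the warm. The frame permits a full-length protein, but the repeat also encodes part of that protein. A blank control lane could therefore lead us to discard a good antibody.

In this transferase, the eleven-base tract adds one glycine and abolishes detectable modification, for reasons unknown. Revive the eight-base strain, recheck its tract in the culture that you harvest, and run it denatured beside a frameshifted negative control. Treat any untested in-frame length as unresolved, and accept it as a positive control only after several independent isolates consistently show the product.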